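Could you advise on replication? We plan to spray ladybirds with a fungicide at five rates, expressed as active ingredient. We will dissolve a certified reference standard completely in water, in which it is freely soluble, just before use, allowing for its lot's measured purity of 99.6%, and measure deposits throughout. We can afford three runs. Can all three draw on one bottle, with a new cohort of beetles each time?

Every dose will trace back to one container, so I first asked how you know what is in it. When a material's real strength departs from its stated strength, all the repeats inherit the error and still agree beautifully. That happens with commercial pesticide formulations, whose content can miss the label by a quarter or more, making an ingredient seem too safe or too toxic.

But this requires an unmeasured figure somewhere in the dose calculation, and yours has none. Your purity was determined for that very lot, and your material is the kind against which formulations are themselves assayed.

Use the one bottle for all three runs, and spend your replication on independent cohorts as planned. Calculate each rate in g/ha by multiplying your solution's concentration in g/L by the measured deposit in L/ha.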